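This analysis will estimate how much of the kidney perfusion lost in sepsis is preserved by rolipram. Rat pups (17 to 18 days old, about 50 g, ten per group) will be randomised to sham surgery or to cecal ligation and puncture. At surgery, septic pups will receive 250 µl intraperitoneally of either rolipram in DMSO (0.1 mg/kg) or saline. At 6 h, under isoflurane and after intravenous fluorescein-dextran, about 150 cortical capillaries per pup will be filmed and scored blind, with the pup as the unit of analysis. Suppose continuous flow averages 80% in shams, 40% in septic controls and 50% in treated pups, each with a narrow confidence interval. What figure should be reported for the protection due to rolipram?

The arithmetic is straightforward: sepsis removes 40 percentage points of continuous flow and treatment preserves 10, or 25% of the loss. Attributing that to rolipram requires the two septic groups to differ only in the drug, but one also receives DMSO while the other receives saline.

A trace of solvent would hardly matter. As written, though, 250 µl in a 50 g pup is 5 ml/kg, or about 5.5 g/kg if the DMSO is undiluted, to deliver just 5 µg of rolipram. Even a 10% solution would give roughly 0.5 g/kg. At gram-per-kilogram doses, DMSO scavenges radicals, dampens inflammation and affects vascular tone, all of which bear on septic capillary flow. Given neat into the peritoneum, it also causes irritation, osmotic fluid shifts and haemolysis. It could therefore help or harm, and a shift of only five points would halve the apparent drug effect or increase it by half. That is quite plausible at this dose, and narrow confidence intervals cannot separate the two contributions.

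I would report no figure for rolipram itself from this design. The supportable statement is that rolipram plus DMSO preserved 25% of the lost perfusion relative to saline. Add a concurrent septic group given the identical vehicle, preferably after diluting the drug stock into saline to 1% DMSO or less, which this small dose permits. Then calculate protection as treated minus vehicle, divided by sham minus vehicle, with shams also given vehicle.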